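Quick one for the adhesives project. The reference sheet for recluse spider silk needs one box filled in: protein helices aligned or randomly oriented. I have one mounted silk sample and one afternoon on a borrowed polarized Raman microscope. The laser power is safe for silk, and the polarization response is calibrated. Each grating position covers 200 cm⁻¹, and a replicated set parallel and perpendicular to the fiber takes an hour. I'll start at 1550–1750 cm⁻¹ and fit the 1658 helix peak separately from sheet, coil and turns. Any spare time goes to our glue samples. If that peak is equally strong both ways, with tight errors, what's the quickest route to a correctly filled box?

The parallel versus perpendicular comparison suits round fibers, whose structure is symmetric about the long axis, and bands whose polarization follows the structure of interest. Under those conditions, equal intensities usually indicate little preferred orientation. Laser damage, instrumental bias and noise are already covered here, leaving the symmetry and the band to be checked.

Recluse silk is a thin, flat ribbon, so its width and thickness need not be equivalent. With the ribbon lying flat, both polarizations sample its plane. Helices pointing through the thickness, or lying diagonally to either side of the axis, could give equal signals while being well ordered. Tilting the mount about the fiber axis brings the thickness into the measurement and should break either tie. A random arrangement would remain equal.

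The band has a separate weakness. Amide I mainly follows carbonyl stretching, which lies roughly along the axis of an alpha helix. Glycine-rich silks can contain other helices with more steeply inclined carbonyls, so aligned chains may give little contrast. Their signal also overlaps that of disordered protein, and tight fitting errors do not establish a correct assignment. Repeating the same measurement cannot resolve this. Amide III involves different bond motions, provides an independent test of backbone direction, and fits within one grating position.

Each check costs about an hour. Moving the grating comes first because it leaves the only sample undisturbed, and clear polarization of the helix components would make tilting unnecessary.

Do not enter random from the 1658 peak alone, since hidden alignment is a real, though unproven, risk. Record a polarized set at 1200–1400 cm⁻¹, separating helix from sheet. If that is also equal, repeat amide I with the mount tilted about 40 degrees around the fiber axis. Enter aligned for a reproducible helix difference in either test, and otherwise enter random, with moderate confidence.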